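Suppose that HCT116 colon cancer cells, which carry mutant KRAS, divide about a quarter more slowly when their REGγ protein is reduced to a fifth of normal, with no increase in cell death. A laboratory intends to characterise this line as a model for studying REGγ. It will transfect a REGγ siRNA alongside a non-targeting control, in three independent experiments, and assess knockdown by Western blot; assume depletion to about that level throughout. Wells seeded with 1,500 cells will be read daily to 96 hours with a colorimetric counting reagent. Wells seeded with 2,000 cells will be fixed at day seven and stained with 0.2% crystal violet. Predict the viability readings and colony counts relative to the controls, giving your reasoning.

A modest reduction in division rate compounds over time. Taking a rough doubling time of 20 hours, controls complete about 4.8 doublings in 96 hours and depleted cells about 3.6, leaving a little under half as many cells.

Could siRNA toxicity or off-target silencing distort this comparison? Both groups undergo transfection, so delivery stress is shared. A sequence-specific effect would have to add substantial slowing of its own, and nothing here suggests that. The slowing from REGγ loss is given, so the prediction stands.

Viability readings should start together and diverge progressively, reaching roughly 80% of control at 24 hours, 65% at 48 hours and 45–55% at 96 hours, allowing for some lag after seeding. Both curves will rise, since the difference reflects proliferation without extra death.

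By day seven, a similar number of cells should have founded colonies, but these will average roughly 80 cells against 300 or more in controls. Expect clearly smaller colonies, less crystal violet staining and a lower count, because more colonies will fall below the usual 50-cell threshold.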